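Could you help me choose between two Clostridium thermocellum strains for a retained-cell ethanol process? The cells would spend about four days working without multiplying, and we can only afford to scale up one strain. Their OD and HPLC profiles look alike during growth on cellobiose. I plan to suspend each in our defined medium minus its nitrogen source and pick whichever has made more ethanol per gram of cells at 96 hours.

Change the medium first, or you may simply select the strain that better tolerates losing ammonium. Nitrogen-starved cells tend to quit after a day or so, leaving around half their cellobiose, perhaps because ammonium activates key glycolytic enzymes.

Keep the urea and make sulfur scarce. Leave out sodium sulfate, supply bulk magnesium or ammonium as chlorides, and use just 0.01 g/L cysteine, with thorough deoxygenation and no sulfide. Wash both strains anaerobically and start them at OD600 0.6 to 0.7, alongside complete-medium and sugar-free controls. Allow about one doubling, then time each strain from the beginning of its own plateau.

Assay both sugars, ethanol, acetate and lactate. Subtract half the moles of released glucose from the moles of cellobiose consumed, and compare ethanol yields on that fermented amount. Compare rates per gram over matching intervals, since activity declines, particularly at 55 °C.

This approach has had little testing across strains, so check how long each of yours stays active. The ranking applies to sulfur-limited cells and needs confirming under your process conditions.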